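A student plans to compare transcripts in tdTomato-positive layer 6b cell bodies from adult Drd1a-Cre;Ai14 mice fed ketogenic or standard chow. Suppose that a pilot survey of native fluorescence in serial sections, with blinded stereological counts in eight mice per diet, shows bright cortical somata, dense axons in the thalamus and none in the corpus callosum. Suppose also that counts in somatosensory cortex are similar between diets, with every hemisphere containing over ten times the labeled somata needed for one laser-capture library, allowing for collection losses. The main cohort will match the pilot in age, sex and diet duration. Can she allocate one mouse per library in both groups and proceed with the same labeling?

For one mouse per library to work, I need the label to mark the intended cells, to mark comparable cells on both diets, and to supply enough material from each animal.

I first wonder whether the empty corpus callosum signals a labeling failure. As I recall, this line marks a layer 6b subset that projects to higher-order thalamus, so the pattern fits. That does not prove that no axons cross, since a dense projection could be visible where scattered thin fibers are not. But would missed axons change anything she collects? She selects cells by fluorescence in the soma, and the somata are bright. A labeled cell enters the library whether or not its axon can be seen, and her comparison makes no claim about where it projects.

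Diet would matter if it changed which cells carry the label. Ai14 records Cre activity permanently, so lower Drd1a expression cannot unlabel them. Substantial recruitment of new cells should raise the counts, and these were similar in eight mice per diet, counted blind. The main cohort matches in age, sex and diet duration, so I expect that to carry over.

Every hemisphere also holds over ten times the somata needed after collection losses. A mouse with half the lowest pilot count would still have a fivefold margin on one side, and pooling would only spend more animals per replicate. She can allocate one mouse per library in both groups and proceed with the same labeling.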